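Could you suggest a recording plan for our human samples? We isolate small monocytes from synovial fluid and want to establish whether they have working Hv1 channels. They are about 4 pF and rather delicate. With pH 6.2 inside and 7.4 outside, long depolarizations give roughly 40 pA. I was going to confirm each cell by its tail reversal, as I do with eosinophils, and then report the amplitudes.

Skip that requirement, because leak pulls tiny tails toward zero reversal and disqualifies real currents. Instead, hold at −80 mV and ramp from −60 to +150 mV over two seconds. Fit each sweep's −60 to −30 mV segment with a line, subtract it throughout, and read near +145 mV. Identify Hv1 by reversible shrinkage and rising threshold in acidic baths, then roughly 75% block by 200 µM ClGBI, applied last. These settings come from one mouse tumor model, so check that your fitting segment is linear and below threshold.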